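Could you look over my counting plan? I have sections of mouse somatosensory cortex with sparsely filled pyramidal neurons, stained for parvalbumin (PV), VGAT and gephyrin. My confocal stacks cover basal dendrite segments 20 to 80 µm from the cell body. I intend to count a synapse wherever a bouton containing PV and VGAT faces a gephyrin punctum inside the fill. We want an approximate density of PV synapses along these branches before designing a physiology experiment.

Your plan suits the question. Requiring gephyrin causes trouble when counts include the cell body, particularly in comparisons with dendrites, because somatic PV synapses lack detectable gephyrin much more often. All your segments are dendritic, so that imbalance does not enter your estimate. Go ahead with the stain you have.

1. Trace each filled segment in 3D and measure its length.
2. Set punctum size and intensity thresholds against background.
3. Count boutons that contain PV and VGAT, touch the branch, and face gephyrin within that branch. Inspect orthogonal views so that you do not credit a neighbor's punctum to your cell.
4. Shift the gephyrin channel and recount to estimate chance matches, then subtract those.
5. Divide by segment length, summarize by cell and animal, and confirm that reasonable threshold changes leave the answer similar.

Describe the result as the density of gephyrin-positive PV synapses. Expect it to fall modestly below the full density, perhaps by a tenth, which is acceptable for planning your recordings.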